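In the 10x Flex single-cell assay, one of a gene's three probes can supply nearly all its counts, although all three seek the same RNA. Differences in binding or target accessibility may be responsible. Genes with fewer working probes read low.

The first nCounter human microRNA panel can miss miR-124 even in induced neurons where it is the dominant microRNA. Nobody knows why, and every other microRNA's share rises as a result. In both assays, being plentiful in the input does not ensure being recovered.

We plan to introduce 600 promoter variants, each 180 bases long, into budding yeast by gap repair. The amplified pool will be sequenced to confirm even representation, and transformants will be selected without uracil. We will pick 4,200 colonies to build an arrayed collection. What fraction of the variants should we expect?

This plan also sends many sequences through one recovery step, which may treat them unequally. The variants correspond to the RNAs, gap repair and plating to detection, and colonies to counts. Any variant disfavoured on the way gives up its colonies to the rest, so a forecast from the amplicon would run high. Unlike a weak probe, a missing clone cannot be dealt with by recalculation.

Bacterial cloning can badly skew balanced, equal-length pools, for unresolved reasons. Limited evidence puts the forecast's overshoot at roughly 10 to 45 percentage points, and extra picking barely helps. In yeast this is a suspicion, so treat the amplicon figure as a best case and measure.

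1. Scrape plates holding far more than 4,200 colonies, saving sister plates for picking.
2. Sequence the inserts with minimal amplification, and compare with the amplicon at equal read counts. Missing variants and wider spread would indicate skew.
3. Forecast from the plated frequencies, counting undetected variants as zero and allowing for mutant or unreadable clones.
4. If the curve flattens below target, remake the missing variants as a smaller pool.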